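"This patch cannot deliver drug" is the hasty verdict when microneedles that work in rats leave almost nothing in minipigs. Poorly soluble tips can simply need days longer there, possibly because the skin supplies less water. A time limit inherited from a fast case understates what a slow one can achieve.

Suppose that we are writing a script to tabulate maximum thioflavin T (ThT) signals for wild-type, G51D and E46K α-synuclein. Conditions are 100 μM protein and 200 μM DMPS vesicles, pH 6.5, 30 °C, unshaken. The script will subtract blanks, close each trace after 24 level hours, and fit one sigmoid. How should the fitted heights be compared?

Closing the trace corresponds to removing the patch, and a rule that suits wild type is the rat schedule. It would put both mutants below wild type, whatever statistics followed. For reasons still unknown, they can show baselines or false plateaus for 200–300 h before climbing to 50 or more times its signal. E46K can rise three times, so the single sigmoid must go as well.

1. Collect at least 400 h and allow 600 h, with the wild-type plateau below 1% of detector range.
2. Report each transition's midpoint and height, inspecting traces on a logarithmic axis.
3. Compare heights at several shared times, flagging wells still rising. Do not treat brightness as yield.
4. Add circular dichroism and electron microscopy at 200, 400 and 600 h to catch structural changes during level stretches.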